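A separation by size pools everything of that size, and we tend to label the pool with whatever we were looking for.

In edited malaria parasites, lingering Cas9 can carry the same antibody tag as the target protein. A band that is probably a Cas9 fragment can overlap the target, making a complete knockout seem partial. The unedited parent lacks both proteins, so it gives false reassurance.

In plasma, a fatty-acid-linked oligonucleotide travels in an albumin-sized peak. Yet the peak can remain without albumin, possibly because similarly sized proteins bind the drug. Selectively removing candidates, then restoring them, should identify the carrier.

Exercise.

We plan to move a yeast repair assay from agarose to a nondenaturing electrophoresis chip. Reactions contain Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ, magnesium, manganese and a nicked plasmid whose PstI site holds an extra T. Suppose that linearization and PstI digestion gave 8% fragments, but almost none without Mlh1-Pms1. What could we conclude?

Solution.

The chip reports only length, so its peaks may be mixtures. PstI nicks the insertion-free strand of an unrepaired site, and an Mlh1-Pms1 nick close by in the opposite strand releases the same fragments as repair. The tube without endonuclease resembles the unedited parasite, since it loses the real signal and the impostor together. We could conclude that cleavage needs Mlh1-Pms1, but 8% probably overstates repair.

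As with albumin, remove the expected contributor and see what remains. Omit polymerase alone, preserving Msh2-Msh6 and the whole nicking system. Subtract that percentage for an approximate repair yield, and report both raw values. Do not subtract a reaction without Msh2-Msh6, where extra strand displacement by polymerase δ can inflate background. Test the need for mispair recognition with binding-defective Msh2-Msh6(F337A), which still holds displacement down.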